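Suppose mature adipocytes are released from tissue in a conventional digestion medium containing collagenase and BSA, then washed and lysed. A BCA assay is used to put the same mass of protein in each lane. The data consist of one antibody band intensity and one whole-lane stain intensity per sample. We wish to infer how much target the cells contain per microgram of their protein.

Let a lane contain cellular protein C and residual albumin A. The assay reads C + A, so the albumin fraction is f = A/(C + A).

If the target's true abundance is t, its signal is proportional to tC. Assuming linear detection and similar staining of all proteins, the normalized result is, apart from a constant,

R = tC/(C + A) = t(1 − f).

If the measured band also includes nonspecific binding to albumin, with strength b, as can happen near GLUT4, then

R = t(1 − f) + bf.

The load has canceled, so loading more corrects nothing. Recovering t requires f to approach zero. Washing reduces A, but C is small in cells made mostly of lipid, and each microliter of 2% BSA supplies 20 µg. Even repeated washes can leave f substantial.

For immediate lysis, therefore, use no BSA in either the digestion or the washes. Both error terms then vanish. This argument says nothing about cell yield, for which evidence is scant, so isolate two halves of one specimen with and without BSA, compare recovery and immunoblot for carryover.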